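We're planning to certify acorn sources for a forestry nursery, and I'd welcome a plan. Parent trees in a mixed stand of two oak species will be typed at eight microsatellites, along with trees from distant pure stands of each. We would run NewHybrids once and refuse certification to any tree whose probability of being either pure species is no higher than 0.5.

A list drawn from that single run could reject pure oaks as hybrids, an error that small marker sets can make. Before ruling on any tree, create simulated pure, F1, F2 and backcross oaks from the distant stands and apply your rule to them. Reanalyze the real trees in varied subsets too. Proceed if the rule rarely rejects pure simulations, picks out the crosses, and consistently flags far more of your stand than its error rate predicts. If it doesn't, try requiring stronger evidence for a hybrid call, and decide the doubtful trees by genotyping them and the references at thousands of SNPs.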